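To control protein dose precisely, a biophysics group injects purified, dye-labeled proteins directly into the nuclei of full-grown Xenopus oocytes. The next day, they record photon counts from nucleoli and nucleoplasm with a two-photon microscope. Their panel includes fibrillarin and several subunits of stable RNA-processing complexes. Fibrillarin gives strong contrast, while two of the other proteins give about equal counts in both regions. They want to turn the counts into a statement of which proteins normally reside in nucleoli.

Begin with the sources of the photons. After background subtraction, nucleoplasmic signal is proportional to the free labeled concentration, C. Nucleolar signal comes from unbound protein, pC, where p describes passive entry, plus bound labeled protein, B. The measured ratio is therefore

R = p + B/C.

Labeled protein can bind only at sites that become available after injection. Let S be the concentration of sites, f the labeled fraction of the free pool, and a the fraction of sites newly built or refilled since injection. Then B = Sfa, and

R = p + Sfa/C.

In a simple model, old sites start full and release their occupants at rate k. If a fraction n of all sites is new at time t,

a = n + (1 − n)(1 − exp(−kt)).

Residence concerns S, but the counts depend on S multiplied by a. In an already assembled nucleolus, n may be tiny. If kt is also small, R stays near p however much native protein is present. Injecting more cannot push f beyond one, and fibrillarin's success says nothing about another protein's k. In dividing cells, however, n approaches one even without exchange.

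This gives the procedure.

1. Confirm that each negative protein is full-length and remains nuclear, and ask whether it belongs to an early-assembling core.
2. Test it in embryos alongside oocytes. For a fluorescent fusion, start with 100–500 pg of mRNA at the one- or two-cell stage, reducing to the lowest clearly visible dose. Give oocytes about 1 ng and one to three days.
3. Image embryos after gastrulation, about a day later, with fibrillarin as the control.
4. Calculate R in unwashed nuclei. Values clearly above one support residence, while an oocyte value near or below one leaves it open.

The model is plausible, but the exchange rates have not been measured. Dyskerin accumulates in embryos despite failing in oocytes, and other core subunits each need their own pilot.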